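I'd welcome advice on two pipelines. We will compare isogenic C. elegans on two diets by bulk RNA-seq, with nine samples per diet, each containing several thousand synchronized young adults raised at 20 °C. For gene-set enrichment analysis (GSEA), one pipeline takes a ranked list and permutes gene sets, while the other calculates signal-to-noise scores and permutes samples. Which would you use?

The choice turns on whether the score tracks something besides the response, since that something would be reported as a response too. People judging whether a tone rises are swayed by its overall pitch, and so call high, falling tones "rising".

Read count can sway your scores similarly. Averaging thousands of identical worms may leave little variation beyond counting noise. At such low dispersion, abundant, changed genes get extreme scores that sample permutation erases, making their sets look falsely enriched despite good replication.

I lean towards the first pipeline, though for worms this is a suspicion to test. Estimate dispersions with edgeR, and view signal-to-noise boxplots in 1,000-gene bins of rising count. If they broaden throughout, use preranked GSEA, unweighted, on all expressed genes, and back up key findings with camera because gene correlation inflates significance. Choose sample permutation only if the spread is flat beyond a few tens of reads and dispersions mostly exceed 0.1.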